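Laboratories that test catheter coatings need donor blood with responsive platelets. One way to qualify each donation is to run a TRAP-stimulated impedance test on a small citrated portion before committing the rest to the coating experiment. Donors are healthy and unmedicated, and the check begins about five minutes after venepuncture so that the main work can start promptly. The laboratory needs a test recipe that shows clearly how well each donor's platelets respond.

The recipe must follow from the delay before testing. Restoring the calcium bound by citrate strengthens aggregation in rested blood, but at five minutes a calcium diluent gives only about two-thirds of its eventual TRAP response. Plain saline has no such early deficit and appears to give the higher reading. Adding calcium could therefore make a good donation look sluggish.

For the immediate check, mix 300 µL of blood from a 109 mM citrate tube with 300 µL of warm 154 mM NaCl. Incubate for three minutes at 37 °C, add 20 µL of 1 mM TRAP-6 and record the area under the curve for six minutes. If the check can be moved to 30–120 minutes, which is preferable for routine work, include 3 mM CaCl₂ in the saline. Waiting is also necessary for ADP, whose early response is low in either diluent.

Support for the reversal is limited. Test both diluents in parallel on several donors at five and 30 minutes, and establish acceptance limits for the exact conditions adopted.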